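An inhibitor that touches two processes gives you their combined effect under one name. Bafilomycin, used to stop lysosomal digestion, also disturbs Golgi acidity. Prolonged treatment can leave a protein in the Golgi, probably by stalling its exit, concealing its usual journey to lysosomes.

Catalase, added to honey to destroy peroxide, can also weaken a second antibacterial ingredient, methylglyoxal. Anyone who attributes all the lost activity to the honey's peroxide may therefore give it too much credit.

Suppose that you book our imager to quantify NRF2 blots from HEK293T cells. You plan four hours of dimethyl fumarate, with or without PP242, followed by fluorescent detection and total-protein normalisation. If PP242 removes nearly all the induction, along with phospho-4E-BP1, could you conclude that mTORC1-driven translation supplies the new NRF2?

Your estimate is a subtraction using one blocker, which cannot separate its intended action from any other. With PP242 in place of catalase and mTOR in place of peroxide, you risk inflating mTOR's contribution.

Short-lived though NRF2 is, its induction in these cells can survive Torin1, rapamycin and starvation while failing under PP242. That block is probably off-target, although other labs' results are mixed. Before pursuing translation, check in your own cells. Bring us blots of all four treatments and vehicle, each with and without activator, with Torin1 and PP242 titrated to equal loss of phospho-S6K and phospho-4E-BP1. Treat mTOR involvement as plausible if both active-site inhibitors block induction, and then confirm it genetically.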